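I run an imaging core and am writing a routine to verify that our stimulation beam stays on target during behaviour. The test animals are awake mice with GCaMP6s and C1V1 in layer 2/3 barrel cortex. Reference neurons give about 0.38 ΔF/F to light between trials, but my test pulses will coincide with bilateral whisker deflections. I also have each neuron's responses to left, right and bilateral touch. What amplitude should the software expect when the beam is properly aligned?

The fluorescence during your test pulse arises from opsin current, whisker-evoked excitation and the inhibition that touch recruits locally. The balance differs between neurons. Those well driven by the contralateral whiskers end up near the sum of their separate responses, while untuned and ipsilateral-preferring ones finish about 0.1 ΔF/F under it.

Give the software two reference values. Assign cells using ROC areas for left versus right and touch versus blank, then find each group's mean bilateral response, S.

Set the driven contralateral reference to 0.38 + S, unreduced. If S is 0.24, expect 0.62. Lowering this for inhibition could let a real loss of stimulation pass as normal.

Set the other reference to 0.38 + S − 0.1. Touch-silent cells should then average 0.28 with perfect alignment, so plain addition would trigger false alarms.

The offset is only thinly established and applies to group means. Just after aligning, alternate light, touch, paired and blank trials, and store each group's summed response minus its paired response as its offset. Recalibrate whenever power or timing changes.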